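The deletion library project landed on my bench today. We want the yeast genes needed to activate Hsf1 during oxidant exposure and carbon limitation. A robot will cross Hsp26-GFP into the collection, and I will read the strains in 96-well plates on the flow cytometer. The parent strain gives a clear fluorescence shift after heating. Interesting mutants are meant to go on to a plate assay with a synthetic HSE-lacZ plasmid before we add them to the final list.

Before booking the robot, I need to know which reporter sees which treatment. A good heat shift cannot tell me. Tagged Hsp26 and Btn2 may show starvation and hardly move with peroxide, whereas HSE-lacZ may have the opposite gap. My oxidant screen would then have no induction to lose, and my carbon hits would fail the follow-up.

I will first run all three reporters in exponential wild-type cells, across doses and times of both treatments, with identically handled mocks. For every pairing, I will calculate treated signal divided by mock signal. Each arm of the screen gets a reporter that responds reproducibly, even if that means crossing in two constructs. Hits will not need the other type's agreement. Instead, I will mutate the responding promoter's HSEs to check Hsf1 dependence, and give mutants a second stress to show that their reporter still works.

Labs do not all see this split, and the limited evidence comes from blots and enzyme assays. I must check it on our cytometer.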